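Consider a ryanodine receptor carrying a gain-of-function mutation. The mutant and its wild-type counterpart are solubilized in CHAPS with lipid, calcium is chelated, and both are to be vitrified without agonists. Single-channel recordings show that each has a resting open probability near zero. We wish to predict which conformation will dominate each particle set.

Particle counts approximately sample the equilibrium that held just before freezing. In a simplified two-state model with open-to-closed ratio K, the open fraction is K/(1 + K).

Let resting wild type have ratio k. Suppose the mutation multiplies this by m, and the preparation by d. Resting bilayers then report k and mk, whereas grids report dk and dmk.

When k is tiny, both recordings look silent even for large m. Predicting closed particles from that silence assumes d is near one, yet CHAPS with lipid can favor opening. Whenever dk ≪ 1 < dmk, wild type stays closed while the mutant is mostly open.

To expose m, supply a mild stimulus: record both channels with 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of an open majority on grids.

Because d cancels between samples only when shared, match detergent, buffer, support and processing. Classify by pore geometry, then compare rankings with the stimulated recordings. Fractions containing d are not physiological open probabilities.

Detergent's role is inferred from limited evidence, so test the prediction on a pilot dataset.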